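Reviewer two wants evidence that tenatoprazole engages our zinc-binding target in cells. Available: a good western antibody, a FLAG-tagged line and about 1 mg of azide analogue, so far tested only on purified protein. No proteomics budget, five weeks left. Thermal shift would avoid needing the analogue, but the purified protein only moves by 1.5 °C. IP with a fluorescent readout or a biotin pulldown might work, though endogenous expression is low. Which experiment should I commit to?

Commit to treating the FLAG line with the azide, followed by IP and a fluorescent readout. IP solves the abundance problem, and competition by tenatoprazole shows that the drug itself engages.

1. In week one, pilot 3, 10 and 30 µM azide on intact cells for 15 minutes and two hours. Your milligram makes roughly 250 µL of 10 mM DMSO stock, so freeze single-use aliquots.
2. Wash, cover the cells with 100 mM N-ethylmaleimide in PBS for ten minutes on ice, then lyse with 20 mM still present. This caps free thiols that could strip or relocate the probe, and limits labelling after lysis. Omit EDTA and all reductants, since prazole adducts are disulfides.
3. Capture on anti-FLAG beads, wash, and add 10 µM DBCO dye for an hour. This avoids the reductants in copper click chemistry.
4. Wash, elute with FLAG peptide, and run an unboiled, non-reducing gel alongside labelled purified protein. Scan, then blot to normalise.
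5. Run three biological replicates comparing vehicle, probe, and probe after pretreatment with five- to tenfold excess tenatoprazole. Include parental cells and a DTT-treated lane, and check viability.

If the band is too faint by the end of week two, switch to DBCO-biotin in lysate, remove excess reagent, capture on streptavidin, elute with DTT and blot. That is also your best route if the reviewer insists on endogenous protein. Skip thermal shift, as 1.5 °C would be hard to resolve by western.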